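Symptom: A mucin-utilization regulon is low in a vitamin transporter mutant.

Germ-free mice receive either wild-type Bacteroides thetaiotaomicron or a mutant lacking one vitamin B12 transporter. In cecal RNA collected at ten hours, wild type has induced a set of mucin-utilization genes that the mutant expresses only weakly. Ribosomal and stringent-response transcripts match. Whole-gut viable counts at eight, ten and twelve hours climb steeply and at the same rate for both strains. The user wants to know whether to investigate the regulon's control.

A quick report that B12 directly controls these genes would mistake an expression difference for a mechanism. Investigating their regulation is nevertheless the right next step.

Uptake mutants can give a misleading profile when they become quiescent in the host and miss everything that wild type induces. Matching ribosomal transcripts would not exclude that state. Here, however, the mutant is multiplying as fast as wild type right through the sampling time, which requires new RNA and protein. There is no need to test it with an unrelated inducible reporter.

Proceed with the ordinary follow-up. Confirm representative targets by RT-qPCR in independent samples, and complement the transporter to check that the defect belongs to the deletion. If the regulon has a repressor, delete it in both backgrounds and measure a target in culture and in mice, asking whether the gap between strains closes. Test B12 supplementation separately, remembering that rescue implicates shortage without showing direct control. Also check whether the strains occupy different sites, since unequal access to mucus could change induction.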